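Recording young neuronal cultures can understate a knockdown

In cultured mouse cerebellar granule neurons, knocking down DPP6 changes resting conductance much more at about two weeks in vitro than at 8–10 days. At the earlier age the neurons' electrical properties are still changing, and they stabilise at about two weeks. Recording at 8–10 days to save time therefore gives you a much smaller effect than the same knockdown produces later. The early effect is not necessarily absent, but it is a poor guide to the later size.

The experiment at risk is one that judges a knockdown in primary neurons by resting conductance or excitability at a single early age. Be alert if you chose the recording day for convenience or because the reporter was bright, or if resting properties in control cells are still drifting from day to day. Age-matched controls remain necessary and can reveal an early effect, but they will not tell you how large it becomes.

A likely explanation is that the younger neurons have not yet matured electrically. Another possibility is that older cultures have simply had longer to lose the protein.

For this knockdown in these neurons, record at 14–18 days in vitro, when the cells fire strongly and repetitively. This is a workable window, though not necessarily the best one. Within it, the knockdown depolarises the cells, raises input resistance and sharply lowers the current needed to fire.

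The same timing is not established for other hairpins, targets, neuron types or culture protocols, so do not assume either that you need two weeks or that an earlier day is safe. To check, take sister cultures from one preparation and measure your planned readout in about ten control and ten knockdown cells at days 8–10, and again at days 14–18. Compare the gap between control and knockdown at the two ages, and see whether the controls themselves have shifted.

If the gap grows or the controls drift, make days 14–18 the first window you try for the main experiment. Unless the young culture is itself your subject, settle on the earlier days only when both the gap and the controls are similar at the two ages.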